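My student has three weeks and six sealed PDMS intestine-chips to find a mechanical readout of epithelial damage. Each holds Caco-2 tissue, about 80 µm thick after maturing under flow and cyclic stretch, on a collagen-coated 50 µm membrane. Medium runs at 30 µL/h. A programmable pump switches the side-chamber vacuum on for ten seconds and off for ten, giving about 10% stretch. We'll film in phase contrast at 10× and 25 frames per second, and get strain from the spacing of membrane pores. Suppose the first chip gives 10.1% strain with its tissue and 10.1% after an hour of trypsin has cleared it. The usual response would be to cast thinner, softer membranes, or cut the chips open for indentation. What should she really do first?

I'd first ask whether that plateau could have changed. Taking typical moduli, 1.5 MPa PDMS at 50 µm contributes 75 N/m, while 5 kPa tissue at 80 µm contributes 0.4 N/m. Removing the tissue would move 10.1% to about 10.15% at most, and less once the chamber walls are counted. So equal readings are unsurprising, and I needn't blame incomplete trypsinization.

Would a softer membrane help? It would need to be roughly twentyfold less stiff for the tissue to carry a tenth of its load, and the walls might then dictate the strain anyway. That is a poor bet for three weeks. Indentation would sense the cells, but it sacrifices your five remaining cultures and loses the live readout.

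My estimate leaves out time, though. The plateau reports elastic resistance, whereas tissue also resists the rate of stretching. The added lag is roughly viscosity times thickness divided by membrane stiffness. One 40 ms frame would require about 40,000 Pa·s, somewhat more with the walls included. That is within the range typical of slowly deforming cell aggregates, although the effective value during a quick stretch could be far lower. Labs that have looked for such a lag report mixed results. Does your result exclude it? No, because even a one-second lag would have vanished by the end of a ten-second hold.

She also has three cycles a minute to average, which could resolve shifts smaller than a frame. The competing delay comes from the pump and tubing, but that should be shared by both recordings if the setup was unchanged.

She should first reanalyse the first chip's films frame by frame, comparing the rise and recovery of strain before and after trypsin against the scatter between cycles. Before attributing any difference to tissue, she should check that it exceeds the variation from reconnecting and refilling the cleared chip. I can't promise a signal, but I'm confident this is the best first day's work, and it spends no chips.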